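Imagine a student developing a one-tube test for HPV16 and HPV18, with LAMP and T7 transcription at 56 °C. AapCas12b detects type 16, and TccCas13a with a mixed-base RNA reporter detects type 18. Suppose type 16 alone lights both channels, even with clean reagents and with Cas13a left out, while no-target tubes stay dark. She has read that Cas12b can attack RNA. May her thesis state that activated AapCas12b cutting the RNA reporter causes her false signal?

Yes, she may. We usually introduce Cas12b as an enzyme that cuts DNA reporters, but once AapCas12b recognises its target, it cuts many RNA reporters too. Hers is one of them.

Look at how her controls support that sentence. Two lit channels would not have been enough, because stray type 18 template or a cross-activated Cas13a could produce them. Both of those need Cas13a, however, and her signal survives its removal. Could the reagents simply be degrading the reporter? Then the no-target tubes would glow as well.

Her sentence should name her conditions, since this same pair works without visible interference in some other laboratories, and what accounts for the difference is unknown. That is why you should run her controls on your own mixture.

What does she do next? AapCas12b spares poly(U), so she can pair AapCas12b and poly(T) with HheCas13a and poly(U). HheCas13a sometimes disappoints in one pot, which calls for screening primers and guides. She should state the cause, make the switch, and confirm that each type lights its own channel alone.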